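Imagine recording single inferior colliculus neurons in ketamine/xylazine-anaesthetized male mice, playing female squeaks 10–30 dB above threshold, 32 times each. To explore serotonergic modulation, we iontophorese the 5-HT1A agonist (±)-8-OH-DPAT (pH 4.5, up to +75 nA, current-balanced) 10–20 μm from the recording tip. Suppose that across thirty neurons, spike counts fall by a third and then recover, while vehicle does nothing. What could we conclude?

We first ask whether acidity or ejection current could have suppressed firing, but the current was balanced and vehicle did nothing. Recovery argues against losing the neuron or drifting anaesthesia, neither of which would track drug application across thirty cells. Because iontophoresis delivers tiny amounts, we can place the action near the recorded neuron, though not necessarily on it. The drug also has some activity at 5-HT7 receptors, so a selective antagonist would make the receptor assignment firmer. We can conclude that local 8-OH-DPAT reversibly reduces inferior colliculus responses to female squeaks by about a third in anaesthetized males, consistent with suppression through 5-HT1A receptors.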